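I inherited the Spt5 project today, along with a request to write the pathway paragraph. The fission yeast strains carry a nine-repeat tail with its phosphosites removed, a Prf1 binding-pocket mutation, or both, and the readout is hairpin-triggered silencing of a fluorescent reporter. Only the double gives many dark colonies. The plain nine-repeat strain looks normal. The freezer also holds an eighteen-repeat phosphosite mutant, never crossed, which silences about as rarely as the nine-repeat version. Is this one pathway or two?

I am tempted to treat the two phosphosite alleles as interchangeable, but their agreement only holds with normal Prf1. Losing half the repeats is another mutation, and it could produce strong synergy where the complete tail gives epistasis. I don't know how common that is, so I will check. I'll verify the eighteen-repeat allele at the endogenous locus, cross in the Prf1 mutation, and score singles and doubles at both lengths together. A full-length double no worse than the stronger single would support one pathway. The paragraph waits for that cross.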